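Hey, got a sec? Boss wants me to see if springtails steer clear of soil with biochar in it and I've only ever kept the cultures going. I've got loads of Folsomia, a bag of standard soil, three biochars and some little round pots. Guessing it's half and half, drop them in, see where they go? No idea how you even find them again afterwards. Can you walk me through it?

Yes, half and half, then you float them out. ISO 17512-2 is the method to follow.

1. Mix sieved biochar into soil, say 2% by dry weight. Wet each mix and the plain soil to 50% of its own water-holding capacity, and record pH, which biochar often raises.
2. Using a divider, put about 30 g in each half. Make five pots per biochar, plus five plain on both sides, which should split roughly evenly.
3. Remove the divider, add 20 similar-sized springtails centrally, cover, and leave for 48 hours at 20 °C.
4. Reinsert the divider and empty each half into its own tub. Flood, add dark ink, stir gently, then photograph and count the white floaters.

Practise recovering a known number first, since floating biochar can hide them.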